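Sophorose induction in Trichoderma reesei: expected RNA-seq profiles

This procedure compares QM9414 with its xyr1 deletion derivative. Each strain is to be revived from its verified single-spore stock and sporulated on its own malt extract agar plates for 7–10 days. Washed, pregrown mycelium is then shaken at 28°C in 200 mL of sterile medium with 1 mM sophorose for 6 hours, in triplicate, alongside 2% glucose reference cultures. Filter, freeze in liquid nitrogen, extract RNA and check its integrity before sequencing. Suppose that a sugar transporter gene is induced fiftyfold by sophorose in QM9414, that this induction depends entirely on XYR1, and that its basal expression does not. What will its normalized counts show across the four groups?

An RNA integrity check would miss parental spores getting into the deletion culture, so that is one route to a false result. Just 2% parental biomass would give roughly twofold apparent induction in the mutant. With verified single-spore stocks and separate plates, though, this is unlikely, and you can confirm that reads from the deleted xyr1 region are absent.

The other hidden difference is carbon supply. Sophorose at 1 mM is only about 0.03% sugar, so relief of glucose repression or starvation could raise a transporter independently of XYR1. That happens for some transporters, but you have specified that this gene's induction depends entirely on XYR1, leaving no appreciable room for it here.

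Expect normalized counts in a ratio of about 1:50:1:1 for QM9414 on glucose, QM9414 on sophorose, the deletion on glucose and the deletion on sophorose. With a baseline of 100 counts, that means roughly 100, 5,000, 100 and 100. The mutant keeps its basal expression, so the strains will match on glucose and differ about fiftyfold on sophorose, a mutant-versus-parent log2 fold change near −5.6.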